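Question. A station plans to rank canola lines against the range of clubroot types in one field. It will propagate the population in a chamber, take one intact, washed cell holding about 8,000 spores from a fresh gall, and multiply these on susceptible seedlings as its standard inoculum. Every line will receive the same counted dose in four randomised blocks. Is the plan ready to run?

Model answer. Uneven disease pressure, the usual objection to such rankings, is covered by the counted dose and the blocking.

The weakness is that a large count from one location is being treated as a broad sample. Individuals that arose together behind one boundary may be near copies, so that thousands of them amount to little more than a single draw from the population.

The boundary here is a root cell's wall. One genotype probably dominates within it, and passage through seedlings may reduce variety again. The inoculum will understate the field's diversity, and a line that resists this one type could be recommended although other local races would gall it. The plan is not ready.

An isolate raised from one intact, washed cell is usually nearly pure, even when the parent has mixed calls at over 90% of SNPs. It also establishes far more often than a single-spore isolate, which makes a panel practical. The station should therefore keep the technique and raise several separate isolates from each of several galls. It should sequence parent and isolates to about 40× or more, with identical filters that preserve mixed calls, and replace any isolate exceeding about 1% mixed SNPs. Each line should then be scored against each verified isolate separately.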